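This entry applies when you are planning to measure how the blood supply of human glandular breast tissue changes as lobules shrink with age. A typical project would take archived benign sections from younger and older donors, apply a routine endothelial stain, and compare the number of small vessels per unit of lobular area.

1. Co-stain a few sections per age group for CD31, CD36 and laminin. Lobular capillaries can show CD36 alone, though not every lab finds this.
2. Require a laminin sheath plus a lumen, single-file red cells or connection to CD31-positive vessels, because CD36 also marks other cells.
3. Repeat with more sensitive CD31 detection. Faint endothelial CD31 is the leading explanation, with pericyte staining a possible contributor.
4. Keep a CD31 stain that finds nearly all confirmed capillaries. Failing that, try counting confirmed vessels bearing either marker.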